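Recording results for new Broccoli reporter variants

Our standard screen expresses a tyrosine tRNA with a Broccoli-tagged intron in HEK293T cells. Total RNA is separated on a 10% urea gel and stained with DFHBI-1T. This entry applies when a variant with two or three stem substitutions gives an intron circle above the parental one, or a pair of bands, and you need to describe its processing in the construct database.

1. Enter only the band pattern, marked "cause unknown." Do not suggest miscutting, because circles of equal length can migrate differently even in urea.
2. Excise each band, including the parental circle, and sequence its junction after RT-PCR with outward-facing primers. Pooled reads can hide minor products.
3. Compare each read with its construct's precursor, since a moved cut changes which bases are joined.
4. If the junctions agree, enter "no splice-site change detected." List folding or modification as the main untested candidates, because one junction can underlie both shifts and doublets.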